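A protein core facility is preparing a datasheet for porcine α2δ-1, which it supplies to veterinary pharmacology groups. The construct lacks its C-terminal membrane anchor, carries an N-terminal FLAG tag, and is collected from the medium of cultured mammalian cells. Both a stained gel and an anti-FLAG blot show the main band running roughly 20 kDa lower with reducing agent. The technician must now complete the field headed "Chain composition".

**1. What is the usual reading, and what is wrong with it?**

The usual entry would be "two disulphide-linked chains". Reduction generally slows a single chain, so a faster band suggests that δ has left. However, soluble truncated α2δ-1 can shift this far, in this direction, while mostly uncleaved. The reason is unknown. The FLAG blot cannot help, because an N-terminal tag stays with the large band in either case.

**2. How should the technician determine the composition?**

First, calculate the mass of the δ portion in this construct. For the comparable human truncation, it is about 11 kDa plus glycans.

Next, blot reduced and unreduced samples with a δ-specific antibody, stopping the gel while small proteins are still on it. Signal in the reduced main band indicates uncleaved protein. A weak band around 25 kDa beside a strong large one suggests only minor cleavage.

Then incubate aliquots of the actual lot with and without 10 mM DTT overnight at 4 °C. Desalt them and run linear-mode MALDI-TOF in sinapinic acid. Cleaved protein loses the mass of δ, whereas a single chain stays essentially unchanged. Compare the two measurements with each other, since glycans make the sequence mass a poor reference.

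Finally, check that the blot and spectra agree. If they conflict, repeat under denaturing conditions, because incomplete reduction can keep cleaved chains together.

**3. What can the datasheet say?**

For now, it should list both apparent sizes and state that they do not establish processing. It can add "probably mostly uncleaved, possibly with a small cleaved fraction, pending direct testing". That expectation rests on a narrow range of human and porcine constructs, so this truncation and host need their own test. Even afterwards, the sheet should give no percentage, since neither method quantifies cleavage precisely. Uncleaved material can serve in binding assays but may not regulate channels as the mature subunit does.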